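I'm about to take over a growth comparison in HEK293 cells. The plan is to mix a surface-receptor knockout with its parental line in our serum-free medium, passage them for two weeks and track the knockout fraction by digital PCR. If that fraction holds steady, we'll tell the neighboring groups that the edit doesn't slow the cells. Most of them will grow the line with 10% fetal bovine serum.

I'd be measuring in one medium and making a promise about another. In malaria parasite culture, the supplement alone can turn a barely visible knockout cost into a near halving of the ratio to wild type each cycle. That doesn't predict what HEK293 cells will do, but it is reason enough to add a few wells before I reassure anyone.

I need two arms running together, one in our medium and one in the neighbors' serum-containing recipe. First I'll let each line settle into each medium on its own. Then I'll seed duplicate 1:1 mixtures, keeping the same supplement lots throughout, and collect DNA at seeding and at every split.

With p as the fraction of knockout cells, I'll fit ln[p/(1−p)] against days in each arm. Changing the slope's sign gives the daily cost. If the arms disagree, I'll repeat with another serum lot and an independent clone, since one clone's history could be responsible.

If both costs sit tightly around zero, I'll tell the neighbors that the edit costs little in these two media.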